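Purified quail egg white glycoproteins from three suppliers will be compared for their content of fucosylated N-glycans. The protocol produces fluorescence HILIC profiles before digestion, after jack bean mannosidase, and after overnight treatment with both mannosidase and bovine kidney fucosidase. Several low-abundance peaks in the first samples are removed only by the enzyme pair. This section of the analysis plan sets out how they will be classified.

Disappearance alone will not qualify a peak as fucosylated. The fucosidase may include around 0.2% β-N-acetylglucosaminidase at most, which could expose GlcNAc-capped, fucose-free glycans to mannosidase overnight. Each candidate will therefore undergo two tests. A separate glucosaminidase digest, compared with untreated material, will identify terminal GlcNAc. Mass spectrometry will establish whether the composition contains fucose (146.06 Da) or just additional GlcNAc (203.08 Da). Only mass-confirmed candidates will count. Because the side reaction is suspected and varies by lot, we will also digest a capped, fucose-free standard under matching conditions.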